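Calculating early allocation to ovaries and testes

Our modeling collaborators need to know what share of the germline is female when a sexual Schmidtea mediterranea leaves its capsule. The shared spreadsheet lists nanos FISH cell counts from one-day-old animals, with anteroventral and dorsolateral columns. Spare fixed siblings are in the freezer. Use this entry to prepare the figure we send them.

1. Stain siblings for nanos plus piwi-1 and count double-positive cells, because anteroventral cells with nanos alone are probably somatic.
2. Multiply each column by its region's double-positive fraction of nanos cells. Expect about 0.4 anteroventrally and 1.0 dorsolaterally, but prefer your measurements, as these defaults are thinly supported.
3. Calculate female/(female + male) from the corrected values and call it an estimate. The roughly 2.5-fold excess affects only female counts, so it never cancels.
4. Avoid correcting with klf4l, which would discard almost half the female germline.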